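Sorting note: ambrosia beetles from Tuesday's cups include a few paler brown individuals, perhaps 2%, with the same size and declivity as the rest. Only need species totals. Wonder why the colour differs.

Most likely these are just young adults that haven't fully darkened. Ambrosia beetles emerge from the pupa pale and take days or longer to harden and colour up, mostly inside the gallery, so a few flying before they've finished would be unsurprising. With the same size and declivity, and at only about 2%, I'll count them in with the rest.

Some could also be ordinary colour variants. Fading in the cup fluid is less likely, since beetles from the same cup had much the same soak, although a specimen that has dried in the tray can look a different shade from a wet one. None of that changes the species totals.

The only thing that would is a similar second species, and the matching declivity makes that unlikely. If I want reassurance, I can blot two or three pale ones dry and put them beside dark ones under the scope, comparing the pronotum, antennal club and elytral punctures and hairs. Drying matters because a film of fluid hides the sculpture and shine. Slightly soft or translucent elytra would support their being young, though firm ones wouldn't rule it out. I'd only key them separately if a structural difference turned up consistently.

I'll put a few pale ones and a couple of typical ones in a labelled vial of ethanol as vouchers, jot "includes about 2% pale, probably teneral" on Tuesday's sheet, and carry on sorting.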